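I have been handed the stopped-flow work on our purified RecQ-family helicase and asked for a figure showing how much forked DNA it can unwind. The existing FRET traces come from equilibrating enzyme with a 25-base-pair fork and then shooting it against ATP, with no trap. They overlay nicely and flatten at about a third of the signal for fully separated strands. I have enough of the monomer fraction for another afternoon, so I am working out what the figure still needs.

Before I blame reannealing or a weak enzyme, I need to reverse the mixing order. These replicates all share one preincubation, which could be hiding half the activity, even with monomers. I will hold enzyme with ATP and magnesium for five minutes and start with DNA. Alongside, I will repeat the DNA-first order, matching preincubation time and final concentrations, then compare plateaus and rates. The effect is known from yeast Hrq1, so ours may differ. If the orders agree, I will examine reannealing, inactivation and ATP depletion. Either way, my legend must state the order.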